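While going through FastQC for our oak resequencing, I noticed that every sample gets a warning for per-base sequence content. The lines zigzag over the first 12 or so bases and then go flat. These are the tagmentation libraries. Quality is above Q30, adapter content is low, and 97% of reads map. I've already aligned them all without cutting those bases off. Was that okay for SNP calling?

Yes, that was fine, and there's no need to trim or realign. The zigzag is the normal signature of tagmentation. The Tn5 transposase prefers certain sequences at its insertion sites, so the first dozen or so positions have a skewed base composition. FastQC warns because it expects reads to start at random.

Those bases are real oak sequence, read correctly. Cutting them off would make the plot look better, but the fragments would still come from the same places, and you'd lose about 8% of a 150 base read. Your quality scores, low adapter content and 97% mapping give no reason to go back.

Carry on with duplicate marking and variant calling as usual. Minimum base quality of 20 and mapping quality of 20 to 30 are reasonable starting points. I'd also exclude sites above roughly twice the typical depth, since collapsed repeats and paralogues are a common source of false heterozygotes in oak.

One thing worth a glance with these libraries is the insert size distribution, which samtools stats will give you. Short inserts make mates overlap, so the same molecule gets read twice. GATK HaplotypeCaller and bcftools mpileup handle that by default, but your effective coverage may be somewhat lower than the raw figure.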